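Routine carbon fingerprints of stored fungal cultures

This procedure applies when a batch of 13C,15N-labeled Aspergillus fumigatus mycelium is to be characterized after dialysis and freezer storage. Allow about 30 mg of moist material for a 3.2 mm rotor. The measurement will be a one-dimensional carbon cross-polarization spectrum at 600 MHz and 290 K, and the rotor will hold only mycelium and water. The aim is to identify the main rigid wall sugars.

Pack the mycelium in the ordinary way. Previously frozen, dialyzed A. fumigatus does need grinding in radical solution for dynamic nuclear polarization, in which microwaves pass polarization from a radical to nuclei. There, grinding gives about thirtyfold enhancement and simple mixing gives none. This fingerprint uses no radical. Its signal comes from the polarization that the sample's own protons acquire in the magnet, so there is no enhancement to lose.

1. Thaw the mycelium and blot off free liquid, which would take up rotor space. Keep the material moist, because drying changes wall mobility and line widths.
2. Fill the rotor evenly with a spatula, since a balanced load spins steadily.
3. Seal the rotor so that hydration stays constant during the run.
4. Start spinning, let the temperature settle and tune the probe, because wet samples shift its tuning.
5. Acquire the cross-polarization spectrum with the usual settings, which favor the rigid polymers you want, and assign the sugar peaks.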